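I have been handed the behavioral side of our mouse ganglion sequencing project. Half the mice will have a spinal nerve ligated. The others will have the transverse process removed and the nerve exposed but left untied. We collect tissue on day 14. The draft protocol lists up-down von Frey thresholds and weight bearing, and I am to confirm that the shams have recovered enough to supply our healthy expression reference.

What would convince me? Up-down testing records yes-or-no withdrawals near threshold, so it cannot reveal an exaggerated reaction to something already painful. Two weeks after this sham operation, rats can have normal thresholds and weight bearing yet remain hyperalgesic on the operated side. I need to grade responses well above threshold, and I need unoperated animals.

1. I will add age-matched naive mice and test everyone's hind paws before surgery and on day 14.
2. I will apply ascending plantar filaments five times each, at least five seconds apart, continuing past withdrawal. The rat range of about 0.008 to 100 g needs scaling down for mice, and I will note forces that passively lift the paw.
3. I will score 0 for nothing, 1 for slight contraction without movement, 2 for withdrawal, 3 for moving the body away and 4 for licking or biting the paw, then average by filament.
4. I will interpolate threshold linearly at a mean score of 1.2.
5. I will integrate max(mean score − 1.2, 0) against force, from each paw's preoperative threshold to the strongest filament. Identical limits and force scales across sessions keep previously innocuous forces out.
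6. I will subtract the preoperative area from the final area and set negatives to zero. Since that inflates even naive means, I will inspect signed changes too.
7. I will compare groups using Kruskal-Wallis and Dunn's tests, reporting threshold and weight bearing separately. Ligated paws should score high, and opposite paws should show no excess.

I can claim recovery only if the sham-naive confidence interval excludes a meaningful excess, judged from naive retest variability. Otherwise the shams are surgical controls. I will collect naive ganglia regardless.

The rat evidence is thin and laboratories disagree, so I must check whether any of this holds in our mice.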